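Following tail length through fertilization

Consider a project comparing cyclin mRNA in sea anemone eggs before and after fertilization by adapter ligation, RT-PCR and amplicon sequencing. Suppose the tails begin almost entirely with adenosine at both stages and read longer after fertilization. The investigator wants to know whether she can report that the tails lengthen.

Use the amplicons to report the direction of change, with the routine gel check. A differently prepared library is needed before interpreting non-A bases, particularly abundant uridine at the start of the tail, which this workflow probably overreports. These tails start with adenosine, so there is no such signal to question.

Process both stages in parallel, measure the bases between UTR and adapter, and compare the length distributions. Amplicons and gels agree on the direction of length changes in this mRNA. With the matching gel shift, conclude that the tails lengthen.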